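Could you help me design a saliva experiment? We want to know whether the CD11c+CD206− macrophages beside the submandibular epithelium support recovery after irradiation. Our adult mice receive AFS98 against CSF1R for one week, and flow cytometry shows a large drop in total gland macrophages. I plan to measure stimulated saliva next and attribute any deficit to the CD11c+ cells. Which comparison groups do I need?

Before choosing groups, find out which cells your treatment removes. Your total count mainly tracks the dominant CD11c+ subset and would fall whether the rarer CD206+ cells survived or disappeared. Both need CSF1R to develop, but brief blockade can affect them unequally. Findings for CD206+ cells range across labs from relative sparing with lower intravenous doses to marked loss with higher intraperitoneal doses, and the reason has not been tested.

Give a few irradiated mice your exact regimen and a few the isotype, allowing enough tissue for heavy loss of both subsets. For each subset, divide the absolute number per treated gland by the control number. Confirm the result in sections stained for IBA1 and CD163.

If counts and imaging both show CD206+ sparing, compare blockade with a genetic ablation system that removes both subsets, each with its own controls. A shared saliva deficit would implicate CD11c+ cells without excluding a CD206+ contribution.

If both subsets fall, this regimen cannot assign the deficit to either one.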